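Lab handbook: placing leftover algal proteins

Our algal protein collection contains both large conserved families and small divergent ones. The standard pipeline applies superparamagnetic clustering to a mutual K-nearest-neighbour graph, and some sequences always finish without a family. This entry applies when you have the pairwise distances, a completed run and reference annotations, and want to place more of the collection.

A quick rerun at large K can spoil existing families, producing errors that get blamed on mostly correct newcomers.

1. Cluster at K=2 and freeze groups that melt without splitting, so later edges cannot disturb them.
2. Replace each group with its most central member, so relatives can still join.
3. Cluster representatives and leftovers at K=6, 20, 64 and all neighbours, freezing and replacing each time, to reach divergent families.
4. Score retained, gained and lost sequences separately against fixed-K runs, because evidence on error sources is thin and early mistakes stay frozen.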